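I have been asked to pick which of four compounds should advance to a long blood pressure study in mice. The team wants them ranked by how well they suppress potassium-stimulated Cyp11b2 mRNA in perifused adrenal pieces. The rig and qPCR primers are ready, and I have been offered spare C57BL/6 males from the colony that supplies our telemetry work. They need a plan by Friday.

The customary choice would be to take the males and avoid estrous variation, but that could leave me ranking noise. A 90-minute step from 3 to 5 mM K+ should leave male fragments at about 1.0-fold, while female fragments roughly double their Cyp11b2. Without induction, my best inhibitor and my worst could look identical, and we could spend months on the wrong one. Intact males do raise aldosterone on high-potassium food, but I cannot assume their isolated glands will respond.

So I will request eight-week-old C57BL/6 females, provisionally six per arm. I need four compound arms, a vehicle arm and a 10 nM tacrolimus arm as my benchmark for full suppression.

Before committing compounds, I will pilot vehicle alone and look for about one cycle of induction. If it is missing, I will verify sex and chow before touching potassium or timing. The pilot's standard deviation, s, sets my group size at roughly 16s²/d² for 80% power to resolve d cycles. Separating close competitors will take more mice than detecting a complete block.

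The animals get chow below 0.02% potassium overnight. I do not know whether that is essential, but it belongs to the working protocol. I will defat and quarter each adrenal, keeping the two glands apart, and run carbogen-gassed medium at 0.15 mL/min and 37°C. After 30 minutes at 3 mM K+ come 60 minutes of drug or vehicle. One gland then gets 5 mM for 90 minutes while its partner stays at 3 mM, both still under treatment.

For each mouse, stimulated minus control reference-normalized Ct gives ΔΔCt, and 2^(−ΔΔCt) gives fold change. I will rank compounds by how far they move ΔΔCt from vehicle toward zero.

The evidence against males is slim. If the team wants male tissue tested, I will first find a stimulus that works, running females beside them and analyzing each sex separately.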